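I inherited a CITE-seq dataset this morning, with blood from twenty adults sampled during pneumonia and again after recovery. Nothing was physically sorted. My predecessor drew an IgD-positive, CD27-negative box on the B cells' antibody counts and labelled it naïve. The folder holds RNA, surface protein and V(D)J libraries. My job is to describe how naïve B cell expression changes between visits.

Simply comparing the boxes would assume that they hold the same cell type at both visits. A gate like this can be almost one-third memory, and illness can shift that share, so pairing by patient will not protect me. Fluorescence sorts look cleaner, inexplicably, and experience differs between labs. I need my own estimate, which replotting IgD and CD27 cannot supply.

I will attach receptors by barcode, count mutations against germline, and annotate cells using isotype, RNA and protein together. Heavily mutated IgM suggests memory, but one or two substitutions alone will not decide a label. For every sample I will calculate purity as true naïve cells in the box divided by all cells in the box, then compare visits. Most importantly, I will repeat the paired expression analysis using only confirmed naïve cells.

If contamination appears, I could try CD20-low/mid, CD24-low/mid, CD21-mid polygons, assessing purity and recovery on held-out patients. They have only computational support, lose cells and leave disease confounding behind, so my conclusions will rest on the receptor-confirmed analysis.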